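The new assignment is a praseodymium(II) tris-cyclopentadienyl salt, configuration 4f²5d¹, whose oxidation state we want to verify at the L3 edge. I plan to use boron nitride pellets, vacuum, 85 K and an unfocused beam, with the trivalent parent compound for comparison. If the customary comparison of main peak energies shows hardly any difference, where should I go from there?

I would have a match in just one property, and distinct species that agree in one property are readily mistaken for each other. After DNA damage, some cells make a short protein that looks on a blot just like a broken piece of focal adhesion kinase, so synthesis gets read as breakdown. I could wrongly infer breakdown too. A 5d electron generally shifts this edge very little, so healthy praseodymium(II) would probably look oxidized.

For several heavier lanthanides with these ligands, the answer lies in the second derivative: the trivalent parent has a minimum 2–3 eV below the main peak, and the 4fⁿ5d¹ complex has none there. I can only suspect that praseodymium follows them. I will measure parent, product and a 1:1 blend with a foil, and process all three identically. The parent ought to give a repeatable minimum and the blend a shallower one. If not, I cannot use this test. If so, its absence from an equally quiet product spectrum will be my qualitative evidence that the salt stayed divalent in the beam.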